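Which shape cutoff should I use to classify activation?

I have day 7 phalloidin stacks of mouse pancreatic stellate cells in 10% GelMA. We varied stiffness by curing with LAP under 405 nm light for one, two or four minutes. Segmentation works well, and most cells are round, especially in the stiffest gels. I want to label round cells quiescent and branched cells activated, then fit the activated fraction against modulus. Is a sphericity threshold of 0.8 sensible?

A dying stellate cell and a quiescent one can have the same outline, so no threshold will separate them. LAP with 405 nm light can kill these cells at exposures widely thought harmless, probably by radical damage. Your stiffest gels also received the most light, so your curve could describe injury.

Measure survival in every condition first. Use live/dead imaging, then digest parallel gels in 3 mg/mL collagenase for 30 minutes for annexin V/propidium iodide cytometry.

If death is substantial, rebuild the series with protected cells. Incubate the flasks with 5 mM pH-adjusted N-acetylcysteine for two hours at 37 °C, give three PBS washes, then harvest and encapsulate immediately. Washing lets the gel cure normally, while the preloaded cells survive better and can form networks within a week.

Protection is incomplete and has support only for about a week at roughly 10–20 kPa, so recheck each exposure. Fit shape using living cells only, report viability alongside it, and support any activation claim with ACTA2, CTGF, IL6 and LIF expression.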